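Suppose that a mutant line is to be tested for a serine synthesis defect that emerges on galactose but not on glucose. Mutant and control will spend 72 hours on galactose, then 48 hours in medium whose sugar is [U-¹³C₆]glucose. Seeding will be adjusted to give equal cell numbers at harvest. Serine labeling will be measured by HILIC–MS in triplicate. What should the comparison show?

The mutant's slower growth is the obvious worry, but adjusted seeding means that the cultures will be equally dense when sampled.

Consider instead the length of the measurement, which is nearly as long as the treatment that creates the defect. A tracer is also a nutrient. Supplied for long enough, it becomes the growth condition, and the result describes cells that have adapted to it.

After two days, these will effectively be glucose cultures, in which the mutant has no defect. Serine will probably be well labeled in both lines, inviting the false conclusion that the mutation has no effect on galactose either. Retreating to labeled glutamine would preserve the condition but put very little label into 3-phosphoglycerate, the pathway's starting material.

The solution is to keep the glucose and shorten the exposure. At the end of the 72 hours, add a small volume of concentrated [U-¹³C₆]glucose to the galactose medium already in the wells, with no wash. Quench separate triplicates after 10 and 30 minutes. This is enough to label 3-phosphoglycerate well, and a block established over days can remain evident, although one that glucose reverses within minutes would be missed. Measure 3-phosphoglycerate and phosphoserine by ion chromatography–MS alongside serine. If the block is present, expect comparable M+3 fractions in the precursor and lower ones in the mutant's phosphoserine and serine.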